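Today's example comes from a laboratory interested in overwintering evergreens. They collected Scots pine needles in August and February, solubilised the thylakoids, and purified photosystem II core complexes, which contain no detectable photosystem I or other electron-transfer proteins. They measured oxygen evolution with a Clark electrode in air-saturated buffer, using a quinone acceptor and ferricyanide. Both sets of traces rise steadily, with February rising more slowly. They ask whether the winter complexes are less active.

Most of you would subtract the dark drift, take the initial slopes and compare them. Here, you would be right.

You may have hesitated at the words "Scots pine". With pine thylakoids, light drives an oxygen uptake, apparently around photosystem I, which carries on despite added acceptors and grows stronger after cold acclimation. It can even send a trace downward. For those membranes, we bubble nitrogen to zero oxygen before the sample goes in and again just afterwards.

But look at what is in this chamber. These are purified cores. Photosystem I and its partners have been removed, so the machinery for that uptake is gone, and the air-saturated buffer is fine.

So take your early slope, corrected for drift, in nanomoles per millilitre per minute. Multiply by the volume in millilitres and by sixty, then divide by micrograms of chlorophyll. You now have micromoles of oxygen per milligram of chlorophyll per hour. If the February rate is consistently lower across independent preparations, conclude that the winter complexes, as isolated, are less active.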